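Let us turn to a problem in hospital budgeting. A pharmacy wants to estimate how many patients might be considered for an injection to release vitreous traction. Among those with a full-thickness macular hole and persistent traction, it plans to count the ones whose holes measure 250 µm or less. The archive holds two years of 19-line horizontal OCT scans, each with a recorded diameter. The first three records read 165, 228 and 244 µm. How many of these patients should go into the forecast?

You will want to say three, but the likelier answer is one.

Picture the hole from the side, and you see an hourglass with a waist. Now look down on that waist, and you often see an oval. The minimum linear diameter is the narrowest level in depth, taken along the widest direction. About three quarters of the time, that direction is away from horizontal. A raster can therefore miss both the center and the long axis. Extra lines help you find the center, but they all still run the same way.

With this archive, treat each value as an approximate lower bound and add 45 to 50 µm. Our three holes become roughly 215, 275 and 290 µm. As a working rule, anything within about 40 µm below a cutoff more likely belongs above it. Individual eyes scatter around the correction by some 60 µm, so give the pharmacy the raw value, scan mode and probable group together. Dense volumes probably need less correction, and holes shown to be round need none.

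For new patients, measure directly. Give the other eye a fixation target, center about 24 radial sections on the hole by hand, and discard decentered scans. In the 1:1 µm display, find the widest meridian. Measure its narrowest gap parallel to the pigment epithelium, avoiding any operculum, and leave that value unadjusted. Divide the perpendicular gap by it, and a result near one tells you the hole is round.

Weeks later, reread the scans masked, plot differences against means, and double the standard deviation of the differences. Experts should manage about 25 µm, though perfectly consistent readers can share a scan bias.

Finally, the correction rests on limited evidence, so check it by averaging radial minus horizontal readings locally, across hole sizes. Radial sizing has not been shown to predict outcomes better. If the pharmacy borrows success rates from trials that measured horizontally, use your unadjusted values for that comparison.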